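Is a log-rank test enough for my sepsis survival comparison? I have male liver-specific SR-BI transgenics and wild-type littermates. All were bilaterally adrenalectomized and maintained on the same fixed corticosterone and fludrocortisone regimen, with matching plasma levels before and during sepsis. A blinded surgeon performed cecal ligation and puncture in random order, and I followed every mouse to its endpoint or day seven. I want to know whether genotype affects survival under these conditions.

Your mice have no adrenals and have matched steroid exposure, which settles the usual worry with this line. In intact animals, excess liver SR-BI can drain adrenal lipid and blunt corticosterone during sepsis, so each genotype would need steroid and vehicle arms. Here, unequal adrenal output cannot explain a difference, and those extra arms are unnecessary.

Go ahead with Kaplan–Meier curves and a two-sided log-rank test. Count humane endpoints as events, censor survivors at day seven, and report the survival difference with its confidence interval.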